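A proteomics search is meant to identify the fragments made when an enzyme cuts proteins. It customarily allows two uncut sites per fragment. After a brief, hot digestion, many fragments have more, so their sequences are never considered. You see the omission only by looking at the unidentified material.

Cell engineers meet something similar when they keep only clones with extra protein. A working clone expressing the self-repressing clock protein CRY1 can contain less in total, possibly through feedback, while repressing its targets more strongly. Both screens build in a picture of success that some successes don't match.

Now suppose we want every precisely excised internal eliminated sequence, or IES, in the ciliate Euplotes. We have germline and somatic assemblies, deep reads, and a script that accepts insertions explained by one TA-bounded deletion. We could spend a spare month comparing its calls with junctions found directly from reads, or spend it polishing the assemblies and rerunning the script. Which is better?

Notice that polishing leaves the same rule in charge, and a rule cannot report what it never allows. One deletion per gap is our limit on uncut sites. Reads, like target repression, give separate evidence.

In Paramecium, two IESs separated by a few retained bases align as one insertion, which generally fails this rule. Both are lost, however accurate the assembly. In Euplotes we should suspect the same undercount.

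So compare with the reads. We have no simple limit to raise here, and must test rejected insertions and read-only sites explicitly as tandem pairs. Allow spacers as short as one base. Require two TA-bounded parts, each reaching the minimum size among confident Euplotes calls, whose joint removal gives exactly the somatic sequence. Then verify the spacer and outer junctions in reads before closing the catalogue.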